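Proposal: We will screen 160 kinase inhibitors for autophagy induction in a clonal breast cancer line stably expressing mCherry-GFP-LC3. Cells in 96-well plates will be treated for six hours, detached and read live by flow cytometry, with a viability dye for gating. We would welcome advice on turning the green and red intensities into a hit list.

Review: Toxicity is the usual objection to such screens, but your viability gate will exclude dead cells. My concern is that the obvious reference, mCherry, is itself cargo of the pathway being measured. When a denominator moves, the quotient reports only how differently the two signals changed. Calcium imagers meet this with the dye Fura-2, whose two signals can fade unequally, shifting their ratio while calcium stays put.

Here lysosomal acid quenches GFP, and proteases then destroy mCherry. Within six hours red can fall almost as far as green, so GFP/mCherry could discard your best inducers. Laboratories differ on this, so first follow both colours through a starvation time course.

Plan to score the channels separately. Give every treatment to a line expressing mCherry-GFP without LC3 as well. For each line and channel, divide treated intensity by same-plate vehicle intensity, then divide the LC3 line's value by the control line's to obtain R. Report 1 − R(GFP) as autolysosome formation and 1 − R(mCherry) as degradation. Set thresholds from vehicle variation in at least three independent experiments, pick hits by GFP loss, and take accompanying mCherry loss as support for complete flux.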